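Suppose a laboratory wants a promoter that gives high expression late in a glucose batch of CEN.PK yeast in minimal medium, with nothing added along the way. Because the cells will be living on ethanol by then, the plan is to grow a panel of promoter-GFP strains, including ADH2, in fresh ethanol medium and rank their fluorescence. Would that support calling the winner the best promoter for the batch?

Each reading reflects a promoter in one particular culture. A ranking transfers only if promoters respond alike to fresh ethanol and to ethanol left after glucose exhaustion. ADH2 breaks that condition, being strong on the former and roughly 30-fold weaker on the latter. The screen therefore cannot support the claim.

Instead, follow GFP through the production batch, measuring glucose and ethanol to locate the shift, and rank at harvest. Unless staying off on glucose outweighs strength, try SSA1 and HXT7 ahead of ADH2. Start with SSA1 for 48 hours, and test both for 24.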